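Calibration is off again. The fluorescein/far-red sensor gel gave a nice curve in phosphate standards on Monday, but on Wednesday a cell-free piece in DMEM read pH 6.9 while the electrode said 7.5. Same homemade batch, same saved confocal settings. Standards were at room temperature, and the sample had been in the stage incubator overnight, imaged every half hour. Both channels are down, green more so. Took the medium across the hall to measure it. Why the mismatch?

Photobleaching is most likely. Fluorescein fades faster than most far-red dyes, so repeated imaging makes the ratio read falsely acidic. Image an unexposed area of the same piece, and if it reads higher, cut the laser power and frame count.

Three other things could contribute:

- The medium loses CO2 crossing the hall, so the electrode may read high. Measure immediately from a full, capped tube at 37 °C.
- Dye may have leached overnight. If unexposed areas are also dim, check the bath for fluorescence and bleach a spot in a fresh piece, where recovery means mobile dye. Water washes can leave plenty behind, so for non-crosslinked agarose, dissolve in DMSO, precipitate and soak overnight in acetone, then recast and recheck.
- Temperature and salt shift fluorescein's response, so calibrate at 37 °C and matching ionic strength.

Next run, include a piece imaged only at the start and end to separate bleaching from leaching.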